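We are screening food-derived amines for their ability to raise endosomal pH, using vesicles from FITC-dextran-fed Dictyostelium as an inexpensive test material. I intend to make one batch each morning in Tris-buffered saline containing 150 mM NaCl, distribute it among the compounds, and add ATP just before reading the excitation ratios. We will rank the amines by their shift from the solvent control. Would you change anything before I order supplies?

Replace the saline with 210 mM sucrose and 20 mM HEPES, titrated to pH 7.3 with Tris, from cell breakage through the final reading. Keep monovalent salt ions below roughly 25 mM, counting those from compound stocks. Higher levels can leave these vesicles clumped and already neutralized, making active amines look inactive. Work quickly, because your last-minute ATP may not reacidify them. Reports of this effect disagree, so first compare acidity and clumping at several salt levels with osmolarity held steady, and confirm that 2 µM nigericin raises the pH.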